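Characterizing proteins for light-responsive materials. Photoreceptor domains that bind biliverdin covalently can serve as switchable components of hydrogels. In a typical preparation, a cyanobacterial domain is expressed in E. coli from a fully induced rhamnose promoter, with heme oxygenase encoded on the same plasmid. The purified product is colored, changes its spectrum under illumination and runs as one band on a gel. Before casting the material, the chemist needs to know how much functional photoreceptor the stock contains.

Grow cultures at the usual inducer concentration and at one tenth of it, and determine the pigment content of each product by denaturing intact-protein LC-MS. Combine the scans covering both unmodified (apo) and pigmented (holo) chains, which differ by about 583 Da. After deconvolution, divide the holo intensity by the sum of both intensities. If the forms ionize alike, this fraction times the chain concentration gives the concentration of pigmented photoreceptor.

Color and photoswitching cannot supply that number, since empty chains contribute to neither. Published stoichiometries are also unreliable guides, because loading can reflect how fast the protein was made. Vigorous synthesis is thought to exceed the biliverdin supply even when the oxygenase shares the plasmid. Gentler induction can raise occupancy severalfold, so the culture giving the most protein may give the poorer material.

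To fill remaining sites, try treating the better-loaded stock with ten molar equivalents of biliverdin, then repurify and remeasure. This guidance derives from smURFP, and every new domain or promoter needs its own titration. The measurement fails for noncovalent pigments, which dissociate on denaturation.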